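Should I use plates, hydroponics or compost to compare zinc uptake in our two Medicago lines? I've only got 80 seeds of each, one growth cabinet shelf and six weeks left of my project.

I'd use hydroponics, because you control zinc supply and get clean roots. Plates suit a quick seedling tolerance test, but Medicago soon outgrows them. Compost is better only if your question is shoot accumulation from soil.

Start 40 seeds per line, keeping the rest for a restart. Scarify, sterilise, chill on damp paper for three days and germinate overnight in the dark. Grow in aerated quarter-strength Hoagland solution with 1 µM zinc and 1 mM MES at pH 5.8, changed twice weekly. Use eight opaque tubs of about 3 litres, each holding three plants per line.

After two weeks, raise four tubs to 10 µM zinc for a week. At harvest, desorb roots in ice-cold 5 mM calcium chloride for 15 minutes to reduce surface zinc, then rinse in deionised water. Dry roots and shoots separately at 65 °C for three days, pooling each line within each tub, since tubs are your replicates.

Compare total plant zinc per gram of root for net uptake, and the fraction in shoots for translocation. This takes about four weeks, so book the ICP now for week five. If you can't get aeration going, use washed perlite watered with the same solutions.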